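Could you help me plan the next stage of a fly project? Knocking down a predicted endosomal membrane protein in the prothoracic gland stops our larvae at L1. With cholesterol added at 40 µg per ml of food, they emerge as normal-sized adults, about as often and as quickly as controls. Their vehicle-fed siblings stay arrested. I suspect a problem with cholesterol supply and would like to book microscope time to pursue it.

A generally weakened ecdysone pathway can turn extra sterol into roughly one additional instar, which is why small, stalled L2 larvae say little about a defect's location. Your animals become normal adults on schedule, well beyond that partial compensation, so uptake or trafficking is the right working hypothesis. Book the microscope. First, confirm the phenotype with an independent RNAi line. Next, stain stage-matched knockdown and control ring glands with filipin, including an npc1a knockdown as a reference. Finally, use an endosomal marker to ask whether cholesterol is scarce or trapped inside the cells.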